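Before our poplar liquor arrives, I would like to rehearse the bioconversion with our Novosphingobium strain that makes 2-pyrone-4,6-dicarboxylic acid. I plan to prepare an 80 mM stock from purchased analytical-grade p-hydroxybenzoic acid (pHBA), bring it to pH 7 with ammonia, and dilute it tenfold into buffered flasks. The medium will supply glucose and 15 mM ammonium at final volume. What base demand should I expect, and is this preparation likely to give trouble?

Most people would simply add ammonia until the acid dissolves and the pH settles at 7, and that is correct here. Expect about one mole per mole of pHBA, or 8 mmol for 100 mL of stock.

The troublesome preparation is oil from a pH 2 extraction of alkaline poplar liquor. It can take around four times as much ammonia and convert poorly when concentrated, with ammonium and co-extracted organics both possible causes. Your analytical-grade acid brings neither the extra base demand nor those organics.

Suspend 1.10 g in about 70 mL of water, neutralize slowly with stirring, make up to 100 mL and filter-sterilize. A tenfold dilution gives 8 mM pHBA, comfortably below the working ceiling of about 20 mM. It also adds about 8 mM ammonium, making 23 mM with your medium, far short of the rough 100 mM warning level for this organism.

Nothing in this preparation calls for extra cleanup. Make the stock as planned, and follow substrate and product in the usual way.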